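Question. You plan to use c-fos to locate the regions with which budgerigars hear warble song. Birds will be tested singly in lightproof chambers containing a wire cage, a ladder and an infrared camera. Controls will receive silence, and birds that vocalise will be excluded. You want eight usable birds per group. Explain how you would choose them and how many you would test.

Model answer. Visual stimulation is the familiar worry, but the chambers admit no light. Less obviously, the treatment may bring with it a second difference that also raises the readout, and its effect would be assigned to the first. Enzyme assays offer a probable example: a highly methylated pectin may be cut quickly because its chains happen to be short, suggesting a preference for methylation that isn't there.

Here the accompanying difference would be locomotion. Song can start half or more of zebra finches hopping in darkness, and movement induces the activity gene ZENK beside their song nuclei. Climbing budgerigars may similarly produce c-fos patches that would be mistaken for auditory areas, although this needs checking.

I would film a pilot to find the proportion p that stay awake, silent and still, then test about 8/p, or sixteen if half do. A blinded observer would count steps, hops and wing movements during testing and the hour before. Both groups would face the same cutoff, derived from resting controls before sections were viewed. Movers would be processed separately to reveal movement-associated label, and the auditory map would come from still listeners against still controls.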